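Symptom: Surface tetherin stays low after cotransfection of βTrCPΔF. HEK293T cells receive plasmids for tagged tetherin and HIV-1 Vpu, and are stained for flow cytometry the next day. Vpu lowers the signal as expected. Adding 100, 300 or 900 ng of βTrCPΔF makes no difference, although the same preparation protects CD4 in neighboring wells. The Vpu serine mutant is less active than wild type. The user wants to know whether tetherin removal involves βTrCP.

Interpretation: The result is inconclusive. βTrCPΔF can leave a dependent target unrescued across a whole titration, and CD4 protection validates it only for CD4. How often this happens, and why, is unknown, so test the requirement genetically.

Remedy: Check for SCF involvement with MLN4924 and dominant-negative Cullin1. Then disrupt both βTrCP genes by CRISPR and confirm all alleles by sequencing. Stably reintroduce the paralogs one at a time. Be sure to include βTrCP2, on which Vpu mainly relies to degrade CD4 and tetherin.

In each line, calculate surface tetherin without Vpu divided by surface tetherin with Vpu. Dependence moves this value toward one in the knockout, and the relevant paralog brings it back. Titrate tetherin, blot for total protein, and include CD4 and an insensitive protein.

Run the serine mutant throughout. If it remains weaker than wild type in the knockout, do not assume that editing failed. The mutation can also impair AP-1/AP-2 binding, so test whether direct clathrin linkage closes the gap.

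Pursue other ligases if tetherin removal survives a verified knockout that rescues CD4.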